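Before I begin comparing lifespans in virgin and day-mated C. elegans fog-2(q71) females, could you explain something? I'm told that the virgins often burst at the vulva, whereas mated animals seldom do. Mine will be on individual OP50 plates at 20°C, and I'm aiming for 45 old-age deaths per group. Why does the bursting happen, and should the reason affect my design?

Concluding from fewer ruptures that mating protects the vulva would go beyond what is known. The cause of rupture is unknown. Spermless females rarely ovulate, so retained oocytes are one possibility, and mating might relieve that burden. Alternatively, vulnerable females might die of internal hatching before they have time to rupture.

Your design is the same under either explanation. Expect to lose over half of the virgins to rupture and about half of the mated animals to hatching, with 40–45% of each dying of old age. For 45 deaths, that means about 100–115 females per group, plus cover for failed matings.

Count an animal as ruptured when its intestine extrudes through the vulva, and keep dated causes of loss for both groups. Present lifespan as applying to those escaping both events, then compare again with both included as deaths.

Because the rates vary from lab to lab, begin by following about 30 of each kind side by side until death. Size the main groups at 45 divided by their observed retention, with a margin added.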